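A frog oocyte stripped of its vitelline membrane clamps slowly where it rests on bare glass. This is the membrane you image by total internal reflection fluorescence (TIRF), so voltage responses look too slow, and you can mistake membrane charging for protein kinetics. Coat the coverslip with high-molecular-weight polyethylenimine (PEI). The underside then follows voltage steps much faster, and TIRF still resolves spots consistent with single molecules and small clusters.

The likely reason is that membrane seals against bare glass and charges through a high resistance. PEI probably lowers that resistance by holding open a wider, conductive watery gap beneath the cell.

Clean the coverslips in piranha solution, made by slowly adding three parts 30% hydrogen peroxide to seven parts concentrated sulfuric acid. This requires training, a fume hood and protective equipment. Keep organics away and never seal the container. Rinse the coverslips copiously and store them in water. Just before use, dry one under nitrogen and place a cured silicone chamber on it.

Prepare saline containing 96 mM NaCl, 2 mM KCl, 1 mM MgCl₂, 1.8 mM CaCl₂ and 20 mM HEPES; pH 7.4 is a reasonable choice. Fill the chamber with 200 mM PEI in this saline for 30 minutes. That concentration most plausibly refers to monomer units, or about 8.6 mg/mL. Rinse extensively with saline and leave the chamber filled. Shrink the oocyte in hypertonic solution, peel off its vitelline membrane and lower it onto the coated glass.

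This works for Xenopus oocytes on PEI of molecular weight about 750,000, and supports single-molecule recording under two-electrode clamp near 14°C. Steps of about 0.6 to 3 seconds are workable, but do not assume submillisecond clamping. Membrane facing open solution needs no coating.

If you need fast kinetics, another cell type or another coating such as albumin, first record underside step responses with the fast voltage dye di-8-ANEPPS on coated and bare glass. Look for charging several times faster than your process of interest; if it falls short, use long steps for imaging and measure fast kinetics separately, for example by cut-open oocyte voltage clamp.

By default, put peeled oocytes on PEI-coated glass, use long voltage steps and confirm that averaged single-molecule traces reproduce the macroscopic response.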